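If you imaged brain slices, you would assume that receptors wait on the cell surface until you add your drug. But neurotensin receptors can move inside beforehand, probably because slicing releases the tissue's own peptide. The drug then appears to do less than it can.

Now picture a leaf given a piece of DNA whose activity depends on methylation. You send in a methylating enzyme and see no change. The leaf has probably done the job already, since a demethylating enzyme does have an effect. In both cases, the preparation seems to have treated itself.

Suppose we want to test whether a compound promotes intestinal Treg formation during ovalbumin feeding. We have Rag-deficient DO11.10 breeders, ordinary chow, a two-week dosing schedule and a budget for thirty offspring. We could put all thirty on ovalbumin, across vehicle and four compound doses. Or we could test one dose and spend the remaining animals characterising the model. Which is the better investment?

The first option presumes that the response waits for us. As with the slice and the leaf, something local may get there first. Ovalbumin is our drug or enzyme, and the local supply is probably cross-reactive food or microbial antigen. Existing Tregs would shrink the apparent fold increase, and we might discard a useful compound.

So take the second option. These mice can have higher gut Treg percentages than wild type without ever receiving ovalbumin, despite no thymic and very few splenic Tregs. Labs don't all agree, so find out in yours. Measure percentages and counts in each tissue of untreated animals, on chow and on purified diet begun before weaning. Expect any reduction to be partial. Then test compound against vehicle on the lower-background diet, with and without ovalbumin.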